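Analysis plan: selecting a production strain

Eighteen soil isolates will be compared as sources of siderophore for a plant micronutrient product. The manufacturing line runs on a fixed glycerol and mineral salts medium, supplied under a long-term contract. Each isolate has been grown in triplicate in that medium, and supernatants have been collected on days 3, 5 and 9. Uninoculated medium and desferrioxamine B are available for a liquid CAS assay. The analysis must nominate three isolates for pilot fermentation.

We will rank the isolates directly on their titers in the glycerol medium. Parallel cultures on glucose, succinate and another substrate are needed when the aim is to find capable producers and the medium remains open, because one carbon source can make a strong strain look weak. Here the factory's recipe is fixed, including its phosphate. An isolate that excels only on glucose would be of no use on this line.

Supernatants and medium blanks will be diluted equally in water, starting at fivefold, and standards will be prepared in medium at the same dilution. We will confirm that diluted medium reads like water with the reagent and that samples fall within the linear range. Once absorbance at 630 nm is stable, we will calculate (blank − sample)/blank, convert it to desferrioxamine equivalents and multiply by the dilution factor.

Each isolate will be scored by its mean titer on its best sampling day. The top three will advance, with close scores reported as ties because the assay is semiquantitative.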